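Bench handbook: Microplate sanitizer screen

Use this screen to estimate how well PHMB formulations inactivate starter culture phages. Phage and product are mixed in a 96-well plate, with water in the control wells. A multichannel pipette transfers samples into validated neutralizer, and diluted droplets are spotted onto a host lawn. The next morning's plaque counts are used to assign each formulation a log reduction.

Each plaque grows from one infectious unit, whether a lone phage or many stuck together. PHMB can stick phages together, mimicking inactivation even when neutralization works.

1. Sample five time points in three runs, because one endpoint conceals rebounds.
2. Spot every tenfold dilution, including expected blanks, because dilution may separate clumps.
3. Withhold the log reduction if counts repeatedly depart from tenfold steps or titers rebound beyond control variation, because both suggest aggregation.
4. Obtain electron micrographs before recording “killed,” because stable clumps escape these checks and the supporting evidence is only qualitative.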